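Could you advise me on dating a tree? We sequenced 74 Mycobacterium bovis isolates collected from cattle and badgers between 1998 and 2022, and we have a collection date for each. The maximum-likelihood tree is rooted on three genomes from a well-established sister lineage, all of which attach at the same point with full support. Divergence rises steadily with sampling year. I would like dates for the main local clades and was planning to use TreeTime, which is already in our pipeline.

Go ahead with TreeTime. It runs into trouble when it has to choose an unknown root by root-to-tip regression, which ignores shared ancestry and can select the wrong branch. That situation calls for estimating the root within the dating fit. Your sister lineage has already settled the root, however, and given the correct root, TreeTime passes model checks about as often as BactDating, treedater or LSD. Prune the three outgroup genomes while preserving the ingroup root, supply your collection dates, and run with `--keep-root`. Then check the fit and report clade dates with intervals as usual.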